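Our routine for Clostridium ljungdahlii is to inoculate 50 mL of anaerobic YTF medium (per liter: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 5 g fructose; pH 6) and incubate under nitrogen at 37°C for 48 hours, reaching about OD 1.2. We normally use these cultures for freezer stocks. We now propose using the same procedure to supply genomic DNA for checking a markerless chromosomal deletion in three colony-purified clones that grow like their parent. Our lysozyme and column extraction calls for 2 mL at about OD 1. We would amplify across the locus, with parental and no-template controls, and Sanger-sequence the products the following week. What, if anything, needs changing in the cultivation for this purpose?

The material that must reach the sequencer is a faithful copy of one chromosomal locus, so the first consideration is whether that locus could change during growth. A completed markerless deletion needs no selection to be maintained, and a pure clone has no source from which to regain the sequence. Any parental cells that survived colony purification should gain little advantage, since the clones grow like the parent.

The next requirement is enough cells. The routine reaches about OD 1.2 in 50 mL, against a requirement of 2 mL at about OD 1, giving a roughly thirtyfold excess. Fructose supplies carbon and energy, so a nitrogen headspace is adequate, as the established growth confirms.

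By 48 hours, the cultures may be acidified and in stationary phase. Some cells could lyse and lose DNA to the supernatant, while others could become harder to digest with lysozyme. However, the turbidity indicates plenty of cells to pellet, at about the density the extraction specifies. A 2 mL sample should contain on the order of a billion cells, each with about 5 femtograms of DNA per chromosome, or several micrograms in total. Even 1% recovery would give tens of nanograms, enough for PCR. Partial fragmentation is also tolerable, because only a small fraction of the molecules need to span the amplicon.

Medium components could accompany the DNA, but cysteine, salts and fermentation acids are largely discarded with the supernatant and column washes. Any residual nucleic acid from yeast extract would not supply the clostridial locus.

At the readout, the parental control identifies the undeleted product, the no-template control reveals reagent contamination, and sequencing establishes the junction. The sequenced material is a PCR product, which carries none of the host's methylation and is stable for a week under ordinary frozen storage.

Nothing in the cultivation needs changing. The three clones and their parent can be grown by the existing routine and extracted as planned.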